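Dear student,

Calcein staining is meant to show how well cells pump out drugs: the brighter the cell, the weaker the pump. Yet gut organoids from animals carrying microbes can be brighter although the tissue has more pump. Possibly colonization also raises the enzymes that make the dye fluorescent. Whenever a sample helps manufacture its own readout, a difference in that work can be credited to the wrong process.

Now to your project.

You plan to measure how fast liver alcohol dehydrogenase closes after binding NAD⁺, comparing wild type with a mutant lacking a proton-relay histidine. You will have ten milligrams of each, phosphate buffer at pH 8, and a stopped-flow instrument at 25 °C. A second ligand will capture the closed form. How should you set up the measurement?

Your enzyme also helps make its readout. Closure corresponds to pumping, the mutation to colonization, and trapping to dye activation. Pyrazole, the customary trap, must lose a proton after binding, and a damaged relay can make that the slowest step. You would see handsome exponentials and wrongly blame closure. Extra pyrazole cannot hurry a first-order step in a complex that already contains it.

Follow tryptophan quenching, exciting at 295 nm and collecting at 320–340 nm. Mix about 2 µM sites with 0.05–1 mM NAD⁺ plus 4–30 mM trifluoroethanol, which forms no adduct. Repeat with caprate, which is already ionized, and with pyrazole, treating wild type identically. If closure precedes trapping, its constants must be the same with all three, so a large loss with only one implicates that trap. Fit the fastest trap's curves globally to estimate closing and reopening.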